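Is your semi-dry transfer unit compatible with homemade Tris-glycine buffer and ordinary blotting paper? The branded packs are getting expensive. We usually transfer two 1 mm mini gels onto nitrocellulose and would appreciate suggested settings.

Standard semi-dry units generally work well with homemade buffer and plain blotting paper. Use 25 mM Tris, 192 mM glycine and 20% methanol, without adjusting the pH. Equilibrate the gels and nitrocellulose for 10 minutes, use one soaked extra-thick sheet or three thick sheets per side, and roll out bubbles.

For two 1 mm minis side by side, start at a constant 15 V for 30 to 45 minutes, within your model's limits. On a Trans-Blot Turbo, choose Standard SD (25 V, up to 1 A, 30 minutes), since the rapid programmes need the proprietary buffer.

Check the first run with Ponceau and Coomassie-stain the gel. If large proteins remain behind, reduce methanol to 10% and add 0.025 to 0.05% SDS, or use wet transfer.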